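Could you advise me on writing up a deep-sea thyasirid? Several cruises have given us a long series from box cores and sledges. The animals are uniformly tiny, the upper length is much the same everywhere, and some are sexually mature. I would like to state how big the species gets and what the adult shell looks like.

So far you know how big it is in those gears. Shallow or small samples can overlook larger, differently shaped individuals on every cruise, and breeding can begin well before growth finishes.

Sort your measurements by device, noting area, penetration and depth sieved. Above all, examine catches from trawls that ploughed deep into the sediment, along with any lower core layers. Include old collections and big shells assigned elsewhere, and test their identity with prodissoconch features or DNA.

Divide three by your total cored area for an approximate 95% upper limit on the density of large animals. This applies only to sieved depths and is too reassuring if they cluster. Next, plot shell proportions against length to see whether form is still changing in your biggest specimens.

If deep, large samples reach the same limit, you can call the species small with more confidence. If you have none, publish the largest observed length and the ripe length separately, adding that bigger animals may have escaped collection and final shape is undetermined. Keep that tentative, because field evidence is slight and plenty of thyasirids are minute.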